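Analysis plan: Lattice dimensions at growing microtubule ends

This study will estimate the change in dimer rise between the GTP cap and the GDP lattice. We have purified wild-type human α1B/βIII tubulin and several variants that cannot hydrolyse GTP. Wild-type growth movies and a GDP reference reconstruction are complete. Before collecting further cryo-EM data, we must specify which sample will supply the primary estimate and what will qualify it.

The primary sample will contain approximately 20% αE254Q and 80% αE254N. Pure Q, despite being the smallest substitution, grows and nucleates too fast, curves and would probably halve the estimated expansion, from about 1.7 to 0.8 Å. We will titrate 5–30% Q, fit growth speed with a saturating exponential and adopt the fraction matching wild type. Acceptance will independently require wild-type-like nucleation and persistence length, with predominantly 13 protofilaments. Rise will come from unsymmetrized maps of undecorated, 13-protofilament microtubules and will be reported as that of a mimic.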